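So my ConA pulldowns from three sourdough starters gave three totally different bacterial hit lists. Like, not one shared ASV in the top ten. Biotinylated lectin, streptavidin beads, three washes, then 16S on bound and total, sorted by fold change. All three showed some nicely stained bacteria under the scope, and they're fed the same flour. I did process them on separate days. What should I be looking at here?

Look at the raw counts behind those top tens. Starters usually contain just a few dominant bacteria, so ranking by fold change tends to promote rare ASVs and each day's contaminants.

Remove chloroplast and mitochondrial reads, require roughly 0.1% abundance and 50 reads in the input, then compare species. The same flour can support different communities, so check that the inputs overlap. A dominant binder can also hide, since something at 80% can only enrich 1.25-fold.

Next, run all three on one day in duplicate, with beads-only, extraction blank and 200 mM methyl mannoside controls, keeping calcium and manganese in the buffer. Spin out yeast and starch gently first, because both bind ConA and carry bacteria along. Trust hits whose recovery by qPCR drops with the sugar. If that's ambiguous, stain isolates.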